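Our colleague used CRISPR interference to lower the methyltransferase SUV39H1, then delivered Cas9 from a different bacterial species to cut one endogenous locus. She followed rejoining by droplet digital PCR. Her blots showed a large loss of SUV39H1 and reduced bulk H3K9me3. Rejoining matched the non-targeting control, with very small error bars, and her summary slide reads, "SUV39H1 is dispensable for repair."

The slide goes beyond the evidence. Repressing transcription usually leaves some enzyme, and a single cut may recruit enough of it even while bulk methylation falls. Small error bars cannot tell us whether that happened.

She should perform chromatin immunoprecipitation for SUV39H1 and H3K9me3 before cutting and throughout rejoining, including late times. The schedule should come from identically handled non-targeting cells. She needs the same antibodies in both arms, IgG and total H3 controls, comparable cutting, and amplicons beside the cut and at a distant locus.

At each time, she should subtract IgG from percent input and divide the knockdown value by the control value, provided the control clearly exceeds background. H3K9me3 should be normalized to H3 and compared with uncut cells. Because this enzyme adds the mark, its arrival together with rising methylation would suggest residual activity.

For now, the slide should read, "Rejoining unchanged at the depletion achieved; requirement unresolved." If the enzyme still arrives, she should repeat both the repair assay and the local measurements with a knockout or degron.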